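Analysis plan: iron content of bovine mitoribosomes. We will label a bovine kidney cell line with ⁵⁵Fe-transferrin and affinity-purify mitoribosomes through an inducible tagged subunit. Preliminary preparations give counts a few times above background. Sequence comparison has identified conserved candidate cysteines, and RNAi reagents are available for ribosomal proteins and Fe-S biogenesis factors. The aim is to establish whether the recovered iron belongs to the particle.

The primary test will be depletion of the candidate ligating subunits, covering every predicted cluster. We will not base the decision on ISCU2 depletion, which makes cells behave as though iron-starved. The resulting mitochondrial deposits probably co-purify, so counts may rise despite cluster loss. Subtracting a knockdown-matched control is not a validated correction.

1. We will tag a non-ligating subunit and measure background with an unrelated, identically tagged mitochondrial protein.
2. We will transfect on days zero and three, label from day three, induce bait on day four, and harvest on day six.
3. We will compare conditions only if lysate ⁵⁵Fe per milligram of protein is similar.
4. We will divide resin counts by input protein. Specific binding requires a value above background that falls toward it after subunit depletion.
5. We will blot for bait and partners to detect disrupted assembly.

Assigning cluster type will require structural or spectroscopic evidence. Because support for this design is limited and findings differ among laboratories, a pilot will measure lysate iron and control-resin counts under both kinds of depletion.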